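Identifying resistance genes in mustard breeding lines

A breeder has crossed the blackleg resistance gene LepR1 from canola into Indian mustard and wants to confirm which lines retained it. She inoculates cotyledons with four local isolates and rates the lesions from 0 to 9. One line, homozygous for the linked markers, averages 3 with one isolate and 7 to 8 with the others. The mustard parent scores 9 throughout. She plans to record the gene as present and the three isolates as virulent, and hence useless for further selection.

The verdict on the isolates is premature. A gene moved into new material may be expressed so weakly that avirulent isolates cause large lesions. Because the loss of protection depends on the isolate, one resistant reaction does not show that the line reports the others faithfully.

Hold the three as undetermined, and obtain a verified homozygous line that expresses LepR1 well, such as a Topas introgression line. Confirm that several avirulent standards score roughly 2–5 on it and that a virulent standard exceeds 8. Then inoculate the local isolates onto this line, the mustard line and both susceptible parents. Read about 32 lesions from eight seedlings per combination on days 10 and 14, repeating any test in which the parents fail to finish above about 8.

An isolate clearly restricted by the Topas line is avirulent, whatever it does on the mustard. One that damages it almost as much as Topas itself is virulent.

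Evidence for this effect is limited and comes from canola. The paired inoculation checks whether the mustard behaves similarly.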